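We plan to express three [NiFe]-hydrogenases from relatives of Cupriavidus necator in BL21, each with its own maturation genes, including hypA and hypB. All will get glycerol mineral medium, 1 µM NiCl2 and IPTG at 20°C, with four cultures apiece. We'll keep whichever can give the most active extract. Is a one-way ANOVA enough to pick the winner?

It would tell you which wins in that recipe, but you are judging several candidates at one shared dose of something they all need. If their requirements differ, identical treatment can put one at its best and leave another well below it.

I'd suspect your nickel. C. necator soluble hydrogenase in M9 autoinduction can manage on 1 µM, with 25–100 µM bringing nothing or lowering activity. Its regulatory hydrogenase, induced with IPTG, can go on improving to 100 µM even with a permease. Those are mixed results from different labs, and whether enzyme, medium or induction is responsible is unknown. I can't predict your three, but you could discard the best because it wants more metal.

Check by growing each at 0, 0.3, 1, 5, 25, 100 and 500 µM in triplicate. If that's too many flasks, keep at least 1, 5, 25 and 100 µM. Record growth and specific activity, and fit enzyme, dose and their interaction. If nickel affects the ranking, the curves should cross. Either way, compare the candidates at the lowest dose that brings each to its own maximum.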